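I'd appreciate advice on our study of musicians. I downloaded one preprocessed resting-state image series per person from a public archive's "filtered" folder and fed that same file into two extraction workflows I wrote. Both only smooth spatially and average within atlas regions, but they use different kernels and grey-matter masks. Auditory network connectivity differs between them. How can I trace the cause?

Swap the smoothing kernels while holding the mask fixed, then swap only the masks. After each swap, recompute each person's auditory network gap in z = arctanh(r). The change estimates that choice's contribution.

When outputs come from separately prepared downloads, one "filtered" label may be false, so you would first compare variants and spectra and match the filtering. Your workflows read the same file and do no temporal processing. Whatever filtering the archive applied is shared, so testing the two known differences is the right approach.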